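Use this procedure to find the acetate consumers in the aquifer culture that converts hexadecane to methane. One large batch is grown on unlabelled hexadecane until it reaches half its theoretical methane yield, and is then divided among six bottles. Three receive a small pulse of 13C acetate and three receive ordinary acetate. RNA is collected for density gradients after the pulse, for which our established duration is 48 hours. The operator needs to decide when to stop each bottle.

Heavy RNA forms here as already active cells assimilate the acetate pulse.

1. Check what the culture grew on. Growth on uniformly 13C-labelled long-chain alkane can run weeks late, requiring harvests matched by conversion. These bottles all come from one batch raised on ordinary hexadecane, so they start at the same stage.
2. Stop all six at 48 hours. This keeps exposure equal and preserves replication, whereas prolonging the labelled bottles would encourage cross-feeding.
3. Compare heavy fractions between treatments as usual, because enrichment over the controls indicates label uptake.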